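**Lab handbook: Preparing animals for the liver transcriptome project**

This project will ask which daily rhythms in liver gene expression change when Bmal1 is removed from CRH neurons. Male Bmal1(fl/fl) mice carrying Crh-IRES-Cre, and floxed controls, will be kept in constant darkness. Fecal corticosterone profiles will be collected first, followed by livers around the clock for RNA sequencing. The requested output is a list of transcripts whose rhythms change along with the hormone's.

1. **Genotype both Crh alleles.** In floxed males, one Cre copy leaves BMAL1 in paraventricular CRH neurons. Two remove it and roughly halve corticosterone amplitude in darkness. Sequencing ordinary carriers could therefore yield a misleadingly short list.

2. **Stain before scaling up.** Co-stain CRH and BMAL1 in floxed males with zero, one and two copies. Perfuse at one circadian time, because BMAL1 cycles. Check that neighboring cells and the suprachiasmatic nucleus retain it.

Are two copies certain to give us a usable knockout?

No. Results differ between labs, so your staining decides. Homozygous Cre-only mice appear to have normal rhythms, but the evidence is slight, and a knock-in contribution isn't excluded.

3. **Include Crh(Cre/Cre) mice without floxed Bmal1 whenever using two copies.** Profile their hormone and livers too, or knock-in effects could enter your list unnoticed.

4. **Examine each animal's amplitude and peak time.** Group averages confuse scattered peaks with lost rhythms.

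5. **Commit to sequencing.** Use one-copy mice if they delete well, and two-copy mice if only they do. If neither deletes, or the Cre-only controls are abnormal, change the deletion strategy first.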